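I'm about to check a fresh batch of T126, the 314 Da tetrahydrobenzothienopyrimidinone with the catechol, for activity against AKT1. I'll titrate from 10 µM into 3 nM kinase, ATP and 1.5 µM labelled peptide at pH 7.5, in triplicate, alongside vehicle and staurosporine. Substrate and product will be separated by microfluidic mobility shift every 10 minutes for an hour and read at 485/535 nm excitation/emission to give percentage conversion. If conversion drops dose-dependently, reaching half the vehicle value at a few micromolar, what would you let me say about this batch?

My first thought is whether T126 could contribute fluorescence and distort the conversion. It would need to rival a bright peptide label at 485/535 nm and migrate with one of the peptide peaks. A small thienopyrimidinone bearing a catechol should absorb mainly in the ultraviolet, so that is unlikely. The separation also helps, and any uniform quenching cancels in the ratio of product to total peptide. A glance at the traces for extra peaks would be enough.

I also wonder about catechol oxidation at pH 7.5. With only 3 nM kinase, a small amount of reactive quinone could contribute, typically making inhibition deepen over the hour. The time course can reveal that, but it would still be real loss of enzyme activity, so it limits claims about mechanism more than this batch check.

Provided the controls behave and conversion is compared in the linear range, I would let you say that this batch inhibits AKT1 peptide phosphorylation in vitro, with an apparent IC50 of a few micromolar at your stated ATP concentration. I would call that value approximate, because a 10 µM top dose will barely define the lower plateau. Purity, selectivity and binding mode would need their own evidence.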